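Anyone running a magnetic resonance scanner would assume that lights stop causing interference once they are switched off. Yet dark lamps can still add radio noise to faint deuterium signals, probably because their power supplies remain live. You find out by cutting the circuit at the breaker. "Off" describes what you did, and how much activity remains is a separate measurement.

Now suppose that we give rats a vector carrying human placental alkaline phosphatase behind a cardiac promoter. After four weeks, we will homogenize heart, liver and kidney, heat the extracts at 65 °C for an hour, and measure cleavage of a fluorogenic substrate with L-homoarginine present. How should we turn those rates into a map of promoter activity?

Notice that we are relying on a treatment to silence everything except our signal. Such treatments usually remove a fraction of the unwanted activity, and a small remainder of something plentiful can still be large.

Heat and inhibitor are our wall switch, and the animal's own phosphatases are what may stay live. Whatever survives gets credited to the reporter, so a faithful cardiac promoter could look leaky. We have no breaker for the native enzymes, but we can leave out the reporter and see what is left.

In mice, kidney can retain high phosphatase activity through both treatments. In rats that is a suspicion, which you should test. Give several animals vehicle alone and process every organ alongside the treated ones. Convert rates using placental phosphatase standards, normalize to protein, and subtract each organ's own vehicle mean, reporting a confidence interval. Fix part of each organ for histochemical staining, with a known positive tissue. Regard a high kidney value as probable background unless it exceeds vehicle kidney and staining or reporter mRNA agrees.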